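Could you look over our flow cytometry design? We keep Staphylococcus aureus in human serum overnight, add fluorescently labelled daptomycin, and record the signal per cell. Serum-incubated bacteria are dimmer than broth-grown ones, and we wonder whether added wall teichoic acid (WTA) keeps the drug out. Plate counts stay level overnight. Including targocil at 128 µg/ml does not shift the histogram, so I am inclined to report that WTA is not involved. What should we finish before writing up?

Histograms like yours arise because S. aureus stops multiplying in serum but keeps adding wall material. WTA roughly doubles, its D-alanine roughly triples, and peptidoglycan accumulates too. Your cytometer reports bound antibiotic, so it cannot tell you whether targocil stopped any of that. Under these conditions, this export inhibitor can leave D-alanylated WTA elevated even far above its broth MIC. Your overlapping peaks may represent two populations that both gained WTA.

Here is the plan I would follow.

1. Add two arms that inhibit TarO, the first enzyme of the pathway. Use tarocin A1 at 64 µg/ml in one and tunicamycin at 128 µg/ml in the other, throughout a 16-hour incubation. Both can prevent the rise, and you need both because tunicamycin may also affect peptidoglycan synthesis.
2. Include exponential broth cells and serum-only cells, using one serum batch. Check by plating that no dose is lethal. Level counts alone cannot demonstrate inhibition in a non-dividing population.
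3. Split each sample before labelling. From equal cell numbers, extract WTA for native polyacrylamide electrophoresis with alcian blue staining, and measure D-alanine enzymatically in those extracts. Include the targocil arm.
4. Calculate (inhibitor − broth)/(serum − broth) for each measurement. Interpret fluorescence only for arms near zero on both, and adjust the dose or inhibitor for the rest.
5. Expose all groups to labelled daptomycin in serum, broth cells included, so that protein binding is equal. Do likewise for any killing assay.
6. Measure peptidoglycan in parallel by dry weight or fluorescent D-amino acid incorporation.

If both verified blocks restore brightness without lowering peptidoglycan, the added WTA is implicated. If the cells stay dim, the increase is unnecessary, though the original WTA remains untested. The difference between these inhibitors is unexplained and documented only narrowly, so let your own extracts decide which arms count.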